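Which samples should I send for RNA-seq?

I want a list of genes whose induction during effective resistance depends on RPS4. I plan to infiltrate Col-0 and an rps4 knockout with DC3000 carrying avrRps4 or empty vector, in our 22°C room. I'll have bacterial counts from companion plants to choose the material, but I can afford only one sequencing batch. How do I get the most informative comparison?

Your bacterial counts arise from all the defences operating in the leaf, including any that stand in for the missing gene. At 22°C, the Col-0 knockout restricts these bacteria as well as wild type does. SNC1 provides part of that cover, and the rest is unexplained. You would be sequencing two resistant plants, and could miss responses that RPS4 normally drives.

At 24°C, the knockout is fully susceptible while wild type still resists. However, results are mixed across labs, and this isn't established for all knockout alleles. Let your own counts settle the condition before you pay for libraries.

1. Grow both genotypes at 22°C and 24°C, with matching humidity and light, and keep them at those temperatures during infection. Don't push to 28°C, because wild type loses this resistance there.

2. At four weeks, infiltrate each genotype with each strain at 5×10⁴ CFU/mL. Count on days 0, 2 and 4.

3. Calculate protection for each genotype and temperature by subtracting the avrRps4 log count from the empty-vector log count.

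4. Switch the chambers and repeat, to confirm that any difference follows the temperature.

5. Read the pattern. Unprotected wild type means you should cool down or repair the assay. If the knockout loses the same protection at both temperatures, either is usable. If it loses none at either, you have a persistent backup or an uninvolved gene, and no resistance contrast to sequence yet.

6. For the RNA analysis, compare each genotype's avrRps4 response with its own empty-vector control, then test which responses differ between genotypes. The counts identify a useful condition, but they don't tell you which transcripts will change.

If your knockout loses more protection at 24°C, sequence all four groups from that temperature. Label the list as applying to Col-0 at 24°C, and publish the counts from both temperatures.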